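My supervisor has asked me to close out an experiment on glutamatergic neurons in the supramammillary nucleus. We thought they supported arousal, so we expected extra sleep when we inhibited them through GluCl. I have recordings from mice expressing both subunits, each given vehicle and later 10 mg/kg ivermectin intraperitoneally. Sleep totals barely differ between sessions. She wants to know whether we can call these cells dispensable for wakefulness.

What would this injection do if the channel were missing? At 10 mg/kg, ivermectin can raise wakefulness and cut both NREM and REM. That imitates silencing a sleep-promoting population, and here it could cancel the extra sleep we expected. A flat result therefore settles nothing. I have no standard correction to apply, either.

I need littermates given the same surgery with β alone, so that no channel forms. I'll record their baseline for a day and follow each trial dose for at least two days. I'll accept a dose only if every state holds steady, with confidence intervals tight enough to rule out an effect of the size we care about.

My first candidate is 5 mg/kg, because 2.5 may be too weak to change sleep. That slim margin isn't well established, so I'll check silencing on day two with c-Fos and a glutamatergic marker.

Next, both groups get vehicle followed by ivermectin at a matched circadian time. I'll record four days, keep each light and dark phase separate, and test whether the ivermectin-minus-vehicle difference depends on group.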